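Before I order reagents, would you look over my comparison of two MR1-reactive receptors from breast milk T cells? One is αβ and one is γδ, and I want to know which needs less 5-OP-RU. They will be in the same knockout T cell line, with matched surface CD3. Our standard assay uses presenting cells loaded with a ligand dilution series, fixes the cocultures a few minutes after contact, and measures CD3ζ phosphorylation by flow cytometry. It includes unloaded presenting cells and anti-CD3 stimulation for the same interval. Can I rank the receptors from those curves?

Yes, your standard assay suits the question. Comparisons of this kind go wrong when CD69 is read after overnight coculture at a single dose, because MR1-reactive receptors in a transduced line can then look equal despite a roughly tenfold difference in early sensitivity. You are measuring CD3ζ phosphorylation within minutes, where that early difference does show. There is no overnight build-up of a marker to let a weaker receptor catch up, and your dilution series means that the answer does not rest on one saturating dose.

Load the presenting cells, add the T cells and fix every well after your usual interval. Permeabilise and stain as normal, gate on single T cells, and subtract each line's signal with unloaded presenting cells. Read your anti-CD3 wells in the usual way, with similar responses excluding a general signalling defect. Then plot phosphorylation against ligand concentration and find the doses that give equal signals on the rising parts of the curves.

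Order the reagents, run the assay as written, and rank the receptor needing the lower dose as more sensitive.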